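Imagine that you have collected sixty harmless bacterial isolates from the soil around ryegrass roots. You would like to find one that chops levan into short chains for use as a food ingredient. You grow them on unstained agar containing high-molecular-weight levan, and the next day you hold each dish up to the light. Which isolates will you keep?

Keep those that cloud the surrounding agar as well as those that clear it. Partly cut levan can scatter more light than the original polymer, so insisting on transparency may cost you an excellent degrader. Next, cut plugs from the altered zones, melt them and run thin-layer chromatography beside sugar standards. You want a ladder of oligosaccharides that distant and uninoculated agar lack. Do this on a pilot dish first, because our knowledge comes from one enzyme on one levan, and isolates that secrete their enzymes may look different.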